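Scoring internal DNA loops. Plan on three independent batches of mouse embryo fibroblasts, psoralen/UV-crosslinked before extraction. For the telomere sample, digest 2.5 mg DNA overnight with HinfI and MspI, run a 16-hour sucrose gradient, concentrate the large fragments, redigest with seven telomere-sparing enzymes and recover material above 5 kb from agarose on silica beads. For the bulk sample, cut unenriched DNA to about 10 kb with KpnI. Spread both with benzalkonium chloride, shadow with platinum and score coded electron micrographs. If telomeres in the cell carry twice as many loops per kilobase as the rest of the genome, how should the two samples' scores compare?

Only the telomere sample goes through the long purification, so could that handling supply the extra loops? It would have to rearrange strands or preferentially recover looped molecules. Psoralen crosslinks tie the strands together before extraction, restricting melting and branch migration, and the later steps involve no ligase or deliberate denaturation. Selection by size also has little to work with, because mouse telomeres are typically tens of kilobases long and clear the 5 kb cutoff whether looped or not. The purification is therefore unlikely to change the comparison much.

Length does need accounting for, since a 30 kb telomere offers three times as much DNA as a 10 kb bulk fragment. Scores should be expressed per kilobase of traced contour. Chance crossings on both sets of grids and residual nontelomeric DNA in the enriched sample would pull the ratio down somewhat.

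Across the three batches, the telomere sample should show roughly twice as many loops per kilobase as the bulk sample, or a little less.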